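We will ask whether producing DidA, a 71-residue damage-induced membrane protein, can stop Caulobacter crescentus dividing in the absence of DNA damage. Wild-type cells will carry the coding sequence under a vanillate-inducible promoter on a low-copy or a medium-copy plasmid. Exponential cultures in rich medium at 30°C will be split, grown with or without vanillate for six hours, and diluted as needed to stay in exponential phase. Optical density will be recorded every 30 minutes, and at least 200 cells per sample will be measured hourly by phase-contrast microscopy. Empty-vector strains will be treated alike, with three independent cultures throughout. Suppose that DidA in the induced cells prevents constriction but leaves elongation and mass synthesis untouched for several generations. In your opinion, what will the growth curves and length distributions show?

Optical density mainly follows biomass, whereas cell length reflects the balance between elongation and division. A cell that keeps growing without constricting still adds to turbidity, so the two measurements should diverge. With a doubling time of roughly 90 minutes in rich medium, six hours allows about four mass doublings.

Plasmid expression could produce more DidA than DNA damage does. That would matter for a claim that native levels account for the arrest after damage, but the question here is whether producing DidA can stop division at all. General poisoning by excess membrane protein should also slow growth, which is excluded by the supposition. The uninduced and empty-vector cultures account for the plasmid and vanillate.

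I therefore expect the growth curves, corrected for dilution, to be nearly superimposable for several generations, with perhaps small late differences because filaments scatter light differently. Control cells should keep a steady length distribution of roughly 2–4 µm. Induced cells should become smooth, unconstricted filaments, with the distribution broadening and shifting upward within one to two hours. Once the block takes hold, length should roughly double with each mass doubling, reaching tens of micrometres by six hours if growth continues. The medium-copy strain may respond sooner, but both will look similar if both block fully.

**The result will be near-normal growth curves alongside progressive filamentation, showing that DidA production is sufficient to stop division without DNA damage.**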